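**Handout: Inherited numbers**

Seeing that rats exhale almost none of a radiolabelled compound, a hasty reader would decide that breath can be ignored in mice too. Mice, however, can exhale a substantial share, especially after a low skin dose, for unknown reasons. Leaving it out understates absorption.

Likewise, wetting artificial soil to about half its water capacity suits earthworms. Natural soils at that percentage can be far too dry, since their fine pores hold water more tightly.

Both shortcuts treat a property of the reference material as a constant.

**Exercise**

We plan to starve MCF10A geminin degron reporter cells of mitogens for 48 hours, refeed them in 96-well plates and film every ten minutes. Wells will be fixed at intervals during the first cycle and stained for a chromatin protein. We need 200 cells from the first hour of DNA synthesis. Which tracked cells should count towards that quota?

**Solution**

Counting cells within an hour of reporter onset relies on a relationship taken from cycling cultures. They are our rats, or our artificial soil, and the quantity presumed constant is the interval between onset and replication.

The analogies cannot say how that interval changes. It happens to grow from about zero to about an hour in released MCF10A, on limited evidence. The obvious window would therefore fill much of the quota with cells not yet detectably replicating.

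Provisionally, count cells fixed one to two hours after onset, and state the assumption. To settle the window, give filmed companion wells a 10–15 minute EdU pulse and fix immediately. Plot median EdU against time since onset, using 20–30 minute bins with more than 50 cells apiece. Call the start of the sustained rise above G1 background d, checking that it is near zero in cycling controls. Count released cells lying between d and d plus one hour.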